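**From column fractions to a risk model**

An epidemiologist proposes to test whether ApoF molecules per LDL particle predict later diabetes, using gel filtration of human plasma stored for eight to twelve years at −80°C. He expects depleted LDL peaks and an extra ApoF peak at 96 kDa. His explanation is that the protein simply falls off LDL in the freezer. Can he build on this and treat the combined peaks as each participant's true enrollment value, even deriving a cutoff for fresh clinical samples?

In stored human plasma, the 96 kDa peak grows as LDL loses ApoF, while the 470 kDa HDL-associated pool appears unchanged. That makes dissociation from LDL likely, without establishing it. After a decade, the LDL peak alone holds too little to represent enrollment levels.

The calculation starts from the fact that original LDL ApoF equals what remains plus what was lost. The next step is assumed: the amount lost equals the amount at 96 kDa. With all quantities in moles, this gives:

**Estimated ApoF per particle = (LDL-peak ApoF + 96 kDa-peak ApoF) ÷ apoB in the whole LDL peak.**

Each amount is concentration times fraction volume, totaled across the peak. The three ApoF peaks should account for about 90% or more of the load, although this cannot verify the assumption. Finding the new peak in one of the oldest samples, but not in fresh plasma with the same anticoagulant, supports summing. Neither sample should be hypertriglyceridemic.

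He should model diabetes risk on the estimate, with cases and controls matched for storage time and anticoagulant, and leave the clinical cutoff to work on fresh or briefly frozen plasma.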